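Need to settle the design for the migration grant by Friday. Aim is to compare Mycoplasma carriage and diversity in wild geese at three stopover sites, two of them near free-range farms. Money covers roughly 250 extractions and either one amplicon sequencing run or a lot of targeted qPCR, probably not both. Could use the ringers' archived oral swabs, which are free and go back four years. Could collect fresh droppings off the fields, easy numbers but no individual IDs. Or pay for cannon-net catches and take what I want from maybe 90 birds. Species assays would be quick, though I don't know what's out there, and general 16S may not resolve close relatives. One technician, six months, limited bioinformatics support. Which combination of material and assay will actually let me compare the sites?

I'd pay for the catches, take cloacal swabs and use the amplicon run. Healthy geese carry mycoplasmas mainly in the cloaca, so the oral archive would probably miss most carriers. Known individuals sampled the same way give you comparable carriage estimates, and sequencing finds species you wouldn't know to target, including unnamed ones.

Aim for 30 birds per site, of one goose species in the same few weeks, over at least two catches each. Record age and sex. Add separate oral swabs, since the gap may vary with species and season, but compare sites on the cloacal results. That uses 180 extractions, leaving 70 for blanks, repeats and a pilot on early cloacal swabs.

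Score carriage with a cheap Mycoplasma genus endpoint PCR, including an inhibition control, then sequence the positives with Mycoplasma-targeted primers, since general 16S spends most reads on other bacteria. Check primer coverage in the pilot, include a mock community, and pay the provider to deliver a sequence variant table. Report diversity as variants or species groups, with Sanger sequencing of rpoB on a few unmixed samples where names matter.

Thirty birds per site will only reveal large differences, roughly 30% versus 65%. With just one site away from farms, pitch farm proximity as exploratory.

The archive offers more birds and years, but is only worth using if your oral swabs perform well and it covers all three sites in matching seasons with consistent frozen storage. If catches fail, fall back on cloacal swabs from freshly shot geese, so ask local hunters before Friday. Skip droppings, which bring inhibitors and repeat sampling and may not reflect the cloacal lining.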